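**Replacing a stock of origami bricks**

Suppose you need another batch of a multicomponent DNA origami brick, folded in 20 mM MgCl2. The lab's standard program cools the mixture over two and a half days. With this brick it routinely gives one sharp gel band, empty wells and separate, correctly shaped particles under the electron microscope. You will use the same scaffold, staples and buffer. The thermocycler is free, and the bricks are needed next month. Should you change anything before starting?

**Assessment.** This protocol needs no repair. A multi-day ramp deserves suspicion when the gel shows slower bands above the monomer, or DNA stuck in the wells. For a few multicomponent designs in 18–24 mM MgCl2, such ramps are known to give many more multimers and aggregates than 1–4 hours spent in the narrow temperature range where folding occurs, with almost no gain in monomer. The remedy in those cases is to locate that range, anneal through it and cool quickly.

Your brick already comes out of the long program as a single band, and microscopy confirms that the particles are separate and properly folded. There is no aggregation to remove. The other attraction of a short program is speed, which hardly matters with a free machine and a month in hand. Mapping the folding temperatures would use up material without solving any problem.

**Action.** Prepare the usual mixture, run the standard two-and-a-half-day program, and give the new batch its routine gel and microscopy check. Keep the protocol as written.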